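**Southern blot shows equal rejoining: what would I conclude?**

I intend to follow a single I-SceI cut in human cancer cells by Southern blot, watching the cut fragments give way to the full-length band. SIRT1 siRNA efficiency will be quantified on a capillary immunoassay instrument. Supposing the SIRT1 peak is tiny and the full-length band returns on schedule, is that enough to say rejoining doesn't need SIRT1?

**Best answer**

No, that would leave the question open. Your capillary instrument measures total protein in a lysate, just as a western does. At a single induced break in human cancer cells, SIRT1 can still give substantial chromatin immunoprecipitation (ChIP) signal after strong bulk knockdown, with recruitment simply weaker or later. Neither a more precise lysate measurement nor a Southern tells you what is bound at the cut.

Set up ChIP dishes to match every Southern sample, for both targeting and non-target siRNA. A reasonable series is uninduced, then 0, 4, 16, 24 and 48 hours after induction ends. Crosslink at room temperature with 0.5 mM disuccinimidyl glutarate for 30 minutes and then 1% formaldehyde for 10. Sonicate and pull down SIRT1 and H4K16ac, the histone mark it removes. Amplify next to the cut and express each signal relative to input.

Your negative stands, to the Southern's sensitivity, when controls show clear recruitment and knockdown cells show none across the series. Should recruitment survive, even just at late times, withhold the claim and try a knockout or degron next, repeating both ChIPs.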